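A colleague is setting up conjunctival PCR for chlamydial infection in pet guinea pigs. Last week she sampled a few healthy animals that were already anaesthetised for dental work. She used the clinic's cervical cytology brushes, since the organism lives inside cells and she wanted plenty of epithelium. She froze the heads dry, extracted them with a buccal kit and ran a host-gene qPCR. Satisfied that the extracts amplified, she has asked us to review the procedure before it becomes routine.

Before adopting the brush, she should try a small flocked swab. Amplification shows that she recovered some DNA, but not how much she missed. A device must contact the mucosa, detach cells, retain them and release them during extraction, and stiffness mainly helps detachment. On healthy cat conjunctiva, the soft swab yields roughly five times more host DNA than a cervical brush, even under anaesthesia. Better fit and release are plausible but untested explanations. The advantage may differ in guinea pigs, so she should check it as follows.

1. Plan on about 8 × (SD/difference)² + 2 animals for 80% power, where SD describes the paired Ct differences. Assuming an SD of two cycles, detecting one cycle takes 34 animals.
2. Recruit spares, because she must exclude animals that test positive or have inflamed eyes. Inflammatory cells add host DNA.
3. Use both devices on every animal, randomising which eye gets the swab.
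4. Put both through her intended storage, extraction and elution, since releasing cells is part of the job.
5. Measure a single-copy guinea pig gene by duplicate qPCR, with a standard curve to obtain the efficiency E.
6. Check that tenfold dilution adds about 3.3 cycles for each device. A clearly smaller shift suggests inhibition.
7. Calculate each animal's ΔCt as mean brush Ct minus mean swab Ct. Check these differences for normality and apply a paired t-test. Raw Ct ranges can overlap despite a consistent advantage.
8. Calculate the swab-to-brush yield ratio as (1 + E)^(mean ΔCt), where E is 1 for perfect doubling. A ratio above one favours the swab.

This will tell her which device delivers more host DNA. To say that it detects more infections, she would need to compare the devices in infected guinea pigs.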